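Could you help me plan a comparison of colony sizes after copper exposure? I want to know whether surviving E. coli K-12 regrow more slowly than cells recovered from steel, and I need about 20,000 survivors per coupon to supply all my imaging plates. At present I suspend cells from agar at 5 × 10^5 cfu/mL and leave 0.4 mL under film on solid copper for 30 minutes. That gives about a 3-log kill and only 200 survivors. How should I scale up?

On metallic copper, the fraction of E. coli surviving in a wet film tends to stay roughly constant from 10^5 to 10^9 cfu/mL. You should therefore get your survivors by adding cells, without shortening the exposure you want to study. Balancing the cells' binding capacity against copper release would predict a collapse in killing, but that can underestimate the kill by two logs or more. The metal may keep replenishing ions and also kill by contact, although this explanation is untested.

1. Keep growing the cells on agar, and harvest more plates. This matters most, since broth-grown cells are harder to kill. Suspend them in 1/500 nutrient broth at every density.

2. Incubate steel controls equally long and calculate R = log10(steel count / copper count).

3. Set density = required survivors × 10^R / film volume. You need 20,000 × 1,000 / 0.4 = 5 × 10^7 cfu/mL. Using 5 × 10^8 leaves room for R to shift by a log between runs, as it can.

4. Check this before imaging, because the evidence is narrow and other labs' results are mixed. Run 5 × 10^5, 10^7 and 5 × 10^8 cfu/mL together from at least three independent cultures. Regress R on log10 density, and see whether the slope's confidence interval excludes a change that would matter to you. Coupons without survivors give only lower bounds on R.

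5. If the kill needs adjusting, run a time course on fresh, identically handled coupons.

6. Make sure killing ends at recovery. A small inoculum should survive equally in saline, fresh recovery medium and recovery medium pre-incubated with copper. Full-strength nutrient broth is a good candidate.

Then dilute the copper and steel samples to similar colony numbers per plate and compare sizes. Report the raised inoculum as a modification of ISO 22196.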